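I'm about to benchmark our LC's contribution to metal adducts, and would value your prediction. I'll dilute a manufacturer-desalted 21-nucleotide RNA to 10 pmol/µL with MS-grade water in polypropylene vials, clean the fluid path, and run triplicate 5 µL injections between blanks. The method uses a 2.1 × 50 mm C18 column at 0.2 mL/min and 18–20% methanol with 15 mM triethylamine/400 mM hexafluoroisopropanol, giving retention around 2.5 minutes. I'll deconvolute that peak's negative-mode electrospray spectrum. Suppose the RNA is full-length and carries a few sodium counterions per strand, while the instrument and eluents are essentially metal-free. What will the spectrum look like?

My first question is whether the sodium that arrives with the RNA could survive to the source and be blamed on the LC. Each injection contains 50 pmol of RNA, so a few counterions per strand amounts to roughly 150 pmol of sodium. If it all stayed attached, I would see a substantial adduct ladder, as I might on direct infusion.

But those counterions exchange rapidly, and the column gives them every opportunity to leave. At 15 mM and 0.2 mL/min, the eluent supplies 3 µmol of triethylamine per minute, largely protonated by the hexafluoroisopropanol. That is about 20,000 times the sodium load every minute. I estimate a void volume of roughly 0.1 mL, giving a dead time of 0.5–0.6 minutes, so the RNA is washed by four or five column volumes before eluting at 2.5 minutes. Displaced sodium should run near the void, well ahead of it. To change the answer, I would need enough salt to tail across that gap or an unusually tight metal-binding fold, and neither is likely for an ordinary desalted 21-mer.

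I also wonder about sodium being picked up again after separation, since even traces can form adducts. With polypropylene vials, MS-grade water and an essentially metal-free instrument and eluents, there is very little to supply it, and three such small injections will hardly load the system.

I therefore expect a series of multiply deprotonated ions that deconvolutes to one dominant peak at the calculated neutral mass of the full-length free acid, roughly 6.7 kDa depending on sequence. Sodium at +22 Da and potassium at +38 Da should be absent or minor, roughly a few percent at most. Small triethylamine or hexafluoroisopropanol adducts at +101 or +168 Da may appear with gentle desolvation. The triplicates should agree and give you a sound low-adduct baseline for the LC.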